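Define success by its typical appearance, and you will miss successes that look unusual. Root DNA with poor absorbance ratios is often rejected, yet extracts from an inhibitor-removing kit can amplify well, because what absorbs ultraviolet light need not block polymerase.

Likewise, when cell clones are counted by sequencing vector insertion sites, demanding near-perfect identity to the reference genome can delete a dominant clone. Its reads fail together, possibly because their shared flank differs from the reference. Each filter excludes a whole class unexamined.

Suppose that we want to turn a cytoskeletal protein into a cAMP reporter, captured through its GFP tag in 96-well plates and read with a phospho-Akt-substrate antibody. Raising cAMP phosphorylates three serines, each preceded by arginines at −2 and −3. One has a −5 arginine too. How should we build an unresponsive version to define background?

Our tempting filter is the printed consensus, and its casualties would be two serines. Leave those intact and the blank may respond, so subtracting it would shrink the real response.

The particular fact to know is that Akt-substrate antibodies can read PKA-type sites without that −5 arginine. Expect a single substitution to leave signal. Build the triple alanine mutant, and blot it beside the singles and wild type, with and without stimulus, normalising to recovered protein. Adopt it as the blank once induction is at background and the protein proves functional.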